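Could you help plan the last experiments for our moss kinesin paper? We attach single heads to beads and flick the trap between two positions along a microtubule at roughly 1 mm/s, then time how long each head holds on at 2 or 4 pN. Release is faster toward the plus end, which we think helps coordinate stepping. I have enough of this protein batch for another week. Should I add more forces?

A trap moving at 1 mm/s can load the bond at thousands of piconewtons per second, which might itself create your asymmetry. This is untested for your kinesin, so spend the week on slow ramps.

Fix the trap at 0.05 pN/nm, sweep the stage at 100 nm/s, and keep attachments that begin unloaded. At each force, multiply the measured loading rate by the rupture-force probability density and divide by the surviving fraction. Overlay these release rates on your jump rates for each direction. If they disagree, report a protocol-dependent asymmetry and hold off on the stepping claim.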